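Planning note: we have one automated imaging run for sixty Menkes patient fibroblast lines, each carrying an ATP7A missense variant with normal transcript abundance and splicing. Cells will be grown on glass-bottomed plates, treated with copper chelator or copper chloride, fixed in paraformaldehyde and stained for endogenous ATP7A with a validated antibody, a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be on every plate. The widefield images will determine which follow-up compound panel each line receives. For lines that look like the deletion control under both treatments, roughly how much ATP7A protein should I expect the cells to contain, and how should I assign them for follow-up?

Normal transcript abundance and splicing mean that these cells should be making ATP7A. A missense protein might then be degraded quickly, which would give a truly empty-looking cell. But it could also misfold and stay in the endoplasmic reticulum, so I need to consider what that would look like in my images.

Endogenous ATP7A is not abundant, and it is easy to see in chelator-treated healthy fibroblasts largely because it is concentrated in the trans-Golgi network. If the same amount were spread through the ER of a large, flat cell, the signal per pixel would fall many-fold. In widefield images, against autofluorescence and nonspecific staining, it could be indistinguishable from the deletion control. ER-retained protein would not be expected to relocate with copper, so both treatments could look blank. Summing intensity over the cell helps only if the signal exceeds the variation in summed background.

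The deletion control defines that background, and antibody validation establishes specificity, but neither gives me a detection limit for dispersed protein. Copper-treated healthy cells offer a partial guide, although their vesicles can still be locally bright. A variant could also disrupt the epitope, but that should affect few lines and I can see which from their positions. Plate-to-plate staining differences are covered by the controls on every plate.

I therefore can't give these lines a near-zero value. They could contain anything from almost none to a substantial fraction of normal, possibly close to normal. The distinction matters because a degraded protein suggests compounds that stabilise it, whereas an abundant, retained one suggests compounds that promote folding and export.

Assigning them from images alone risks sending rescuable lines to the wrong panel. I'll keep the imaging run, score these lines as having no detectable localised signal, and immunoblot just that subset against the deletion control and a dilution series of healthy lysate. Lines with little protein will get the stabilisation panel, and those with substantial protein will get the folding and trafficking panel.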